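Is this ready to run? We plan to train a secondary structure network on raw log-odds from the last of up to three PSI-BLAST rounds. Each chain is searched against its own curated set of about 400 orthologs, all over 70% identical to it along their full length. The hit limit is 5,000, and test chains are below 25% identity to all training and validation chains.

Best answer: Leakage is the usual objection, but your identity cutoff is the standard protection.

I did pause at keeping only the end product of a search that widens as it goes. Such a search can take in ever less similar examples until it describes the starting one poorly. With UniRef90, late profiles can predict secondary structure worse than rounds 1 and 2 stacked, probably because distant relatives differ in local structure. Labs report mixed results, so anyone searching that database should check.

For that to happen, though, there must be distant relatives to recruit, and your sets contain none. Full-length matches above 70% identity will be found in the first round, and 400 fit easily under your limit. The search should then converge, leaving a last profile built from the same sequences as the first. Run it as written.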